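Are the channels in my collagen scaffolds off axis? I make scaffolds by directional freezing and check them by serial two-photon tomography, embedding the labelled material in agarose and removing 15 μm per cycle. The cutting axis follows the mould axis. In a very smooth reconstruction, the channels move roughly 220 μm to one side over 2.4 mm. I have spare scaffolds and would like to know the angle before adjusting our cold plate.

Embed a spare scaffold among fluorescent agarose beads, about 90 μm across and a few hundred per plane, and align the new stack on their centres. Each sphere crosses several sections with an unchanging lateral centre, which gives you a true vertical reference.

You need one because even smooth stacks can slide a few hundred microns from top to bottom, chiefly along one axis. That could explain your 5°. Aligning on the channels would also remove any real slant.

Locate each bead's centre with uncertainty σ, and pair nearest neighbours in successive planes. For bead b in planes i and j, the mismatch is r = (x_bi − x_bj) − (d_i − d_j). Pin one plane at zero and solve for all offsets d at once by minimising Σr²/(σ_bi² + σ_bj²). Treat y identically. The channel angle along x is then arctan[(Δx − Δd_x)/Δz].

That drift estimate rests on one instrument, so plot your own offsets against depth. Adjust the plate only if the channels still lean when held-out beads do not.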